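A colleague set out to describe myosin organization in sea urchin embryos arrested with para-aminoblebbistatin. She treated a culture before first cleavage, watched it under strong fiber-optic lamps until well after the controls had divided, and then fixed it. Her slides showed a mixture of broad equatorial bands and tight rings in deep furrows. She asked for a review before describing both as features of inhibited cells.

The tight rings may represent recovery. Photostable as the drug is said to be, intense white light can reverse its block within 5–7 minutes without washout, and division can run to completion. She should repeat the experiment under foil, take timing from separate solvent controls, and fix unexposed embryos in dim light. Broad myosin bands should then predominate. Since the evidence for release is qualitative, comes from one species and does not exclude heating, she should also illuminate a treated sample and compare it with dark siblings at matching temperature.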